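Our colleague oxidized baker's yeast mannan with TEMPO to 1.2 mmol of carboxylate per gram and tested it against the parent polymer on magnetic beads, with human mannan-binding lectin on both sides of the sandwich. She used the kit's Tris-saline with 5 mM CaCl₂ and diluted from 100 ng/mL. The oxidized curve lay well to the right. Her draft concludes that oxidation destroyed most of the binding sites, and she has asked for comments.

Oxidized mannan's signal with this lectin can rise with calcium over a range where native mannan's stays constant. A gap measured only at 5 mM may therefore include binding that 30 mM or more would recover. Her top concentration supplies just 0.12 µM carboxylate, but that excludes only bulk calcium depletion. Local effects on the polymer remain possible.

She should repeat both titrations at 5, 30 and 100 mM CaCl₂, each maintained from capture to readout, with separate blanks and an excess-EDTA control. For each buffer, she should divide the oxidized concentration by the parent concentration producing the same background-corrected signal below saturation. The draft should show all these ratios and base its conclusion on the lowest level at which they flatten, extending the series if needed. Some deficit will probably persist, although a sandwich cannot count binding sites.

Whether the recovery is specific to calcium is unsettled. If 5 mM calcium with 75 mM added NaCl works as well as 30 mM calcium, general screening is likely. Any claim about blood also needs measurements near 1.2 mM free calcium.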